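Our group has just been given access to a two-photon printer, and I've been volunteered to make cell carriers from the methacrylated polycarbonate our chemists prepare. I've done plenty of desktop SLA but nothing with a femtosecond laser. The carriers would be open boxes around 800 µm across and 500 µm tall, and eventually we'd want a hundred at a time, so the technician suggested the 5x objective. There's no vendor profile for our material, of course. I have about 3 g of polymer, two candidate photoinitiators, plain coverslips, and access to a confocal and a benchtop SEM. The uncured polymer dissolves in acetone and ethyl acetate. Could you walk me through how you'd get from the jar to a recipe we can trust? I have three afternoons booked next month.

I'd give one afternoon each to exposure, layer bonding and complete boxes. Beforehand, silanise coverslips with a methacrylate silane and make 200 mg batches with each initiator at about 1 wt%, checking that they absorb near half the laser wavelength. Mix in ethyl acetate under amber light and evaporate it, using a low volatility diluent if the polymer is too stiff.

First, print single layer patches from roughly 20 to 100 mW at 25, 50 and 100 mm/s, with 2 µm hatching, within the technician's limits. Develop in two five minute ethyl acetate baths. Keep the initiator with the widest window between surviving and bubbling, and work midway.

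Next, measure layer thickness by confocal on suspended bridges, since glass hides part of the voxel. With a 5x, the usable step may be several times smaller, probably because only the voxel's core cures firmly. Print 500 µm tall blocks with steps from half that thickness to below a tenth, develop them, and choose the widest step that gives full height without waists. If they come out short or distorted, reduce the step before adding power. Check index correction, because an air objective's focus moves about 1.5 times the stage travel.

Finally, print ten boxes with 80 µm walls, timing them and inspecting them wet before SEM. To save time, keep the step and test faster scans. If the 5x makes the floors too thick, use a 10x and recalibrate.

Trust the recipe once a fresh batch reproduces it and washed boxes pass a cytotoxicity test. Save at least half the polymer for production.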